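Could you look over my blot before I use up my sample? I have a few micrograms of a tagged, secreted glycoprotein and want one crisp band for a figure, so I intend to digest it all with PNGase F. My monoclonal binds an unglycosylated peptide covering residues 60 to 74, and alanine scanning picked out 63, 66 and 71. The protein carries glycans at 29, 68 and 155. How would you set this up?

Split the sample first, because the PNGase F lane may be blank. Site 68 lies between your contacts, and digestion converts that asparagine to aspartate. The added charge could prevent binding, and neither your peptide nor your alanine scan tested it. How often this happens is unknown.

Run small untreated, EndoH and PNGase F portions, plus enzyme alone. EndoH keeps the asparagine, so that portion may stay detectable. Compare your monoclonal with a tag blot and a protein stain. If only the monoclonal misses the digested band, recognition has been lost, and you should use the tag for your figure.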